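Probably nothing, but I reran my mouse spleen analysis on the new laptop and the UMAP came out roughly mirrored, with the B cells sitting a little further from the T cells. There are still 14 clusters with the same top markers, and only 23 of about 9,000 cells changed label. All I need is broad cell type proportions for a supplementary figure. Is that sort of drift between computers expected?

Yes, that sort of drift is expected, and nothing here needs fixing. A UMAP's orientation is arbitrary, so a mirrored plot is the same result, and the distance between well-separated groups such as B and T cells isn't a reliable measure of how different they are.

A new computer often brings different package versions and numerical libraries. These can flip the sign of a principal component or slightly alter the neighbour graph, even with the same random seed, nudging borderline cells into an adjacent cluster. Your 23 cells are about 0.26% of the total, so no overall proportion can have moved by more than about a quarter of a percentage point. Many probably just swapped between subclusters of the same broad type. Recovering the same 14 clusters and markers is the agreement that matters.

To finish the figure, I would do the following:

- Pick one run and use it for the UMAP, the proportions and any numbers in the text. The new one is easier to regenerate, but keep the old one if other figures already depend on it.
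- Save that object, along with a CSV of barcodes, sample IDs, labels and UMAP coordinates, so you can replot during revisions without reclustering.
- Record the seed and package versions, using sessionInfo() or an renv lockfile in R, or an environment export in Python.
- If you have several mice, calculate proportions per mouse and show the individual points, since variation between animals will almost certainly exceed this drift.

One thing to watch in future reruns is that cluster numbers can swap even when the clusters themselves are unchanged, because they are usually numbered by size. If your script assigns cell type names by number, glance at a dot plot of Cd79a, Cd3e, Ncr1 and Lyz2 before exporting.

There is no need to mention the drift in the paper. Listing the software versions and clustering settings in the methods is enough.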